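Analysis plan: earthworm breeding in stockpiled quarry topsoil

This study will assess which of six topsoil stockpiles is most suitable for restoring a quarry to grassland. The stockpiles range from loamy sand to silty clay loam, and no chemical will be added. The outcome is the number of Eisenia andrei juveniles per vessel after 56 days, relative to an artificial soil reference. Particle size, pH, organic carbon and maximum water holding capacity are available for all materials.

**Moisture basis.** Soils will be compared at a common matric potential. The conventional 40–60% of capacity is appropriate for the reference, but fine soils retain water so strongly that they may lie near −1,600 hPa at the top of that range. Sound topsoil could then be rejected merely because it was tested dry.

**Calibration.** Triplicate cores at vessel density will be saturated and equilibrated at suctions spanning pF 0–2.5, where pF is the base-ten logarithm of suction in hPa. A van Genuchten retention curve will be fitted to each soil by least squares. The target will be the reference's potential at 55% of capacity, anticipated to be pF 1.6 (−40 hPa).

**Watering.** Target gravimetric content will equal fitted volumetric content × water density/dry bulk density. Values around 65–80% of capacity are expected and will be reported. Worm-free vessels will be checked on day two, and contents held within 10% of target.

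**Interpretation.** Juvenile ratios will be presented with confidence intervals and achieved suctions. Because support for the target is limited, poorly performing stockpiles will be retested slightly wetter and drier before ranking.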